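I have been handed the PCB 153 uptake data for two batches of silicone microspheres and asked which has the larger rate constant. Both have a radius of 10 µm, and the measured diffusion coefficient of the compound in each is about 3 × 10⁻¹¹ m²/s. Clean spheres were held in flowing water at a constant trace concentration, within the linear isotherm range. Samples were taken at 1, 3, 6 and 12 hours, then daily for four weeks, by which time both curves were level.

My default is q = qe[1 − exp(−kt)], where q is uptake, qe is its plateau and k is the rate constant. Is there any reason to avoid it here?

That equation misleads when diffusion layers take minutes or hours to develop inside a plastic. During that period the flux is unusually high, and a curve forced through zero accommodates the extra uptake by inflating k. I would then have to model the transient, or free the intercept and omit the origin.

These spheres, however, mix internally in a time of order radius squared over diffusion coefficient. That is (10⁻⁵ m)² divided by 3 × 10⁻¹¹ m²/s, or about three seconds. Loading takes days, so practically nothing enters during those seconds. The interior stays uniform while delivery through the water sets the pace, which gives ordinary first-order uptake. I will use the default.

First, I will express uptake per mass of silicone and the water concentration, Cw, per mass of water. The constant supply and linear isotherm mean that I need no correction for depletion or saturation.

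Second, I will fit each batch through zero by nonlinear least squares. I can start qe at the observed plateau and k at the reciprocal of the time needed to reach 63% of it. Both curves level off, so the two parameters should be identifiable.

Third, I will plot residuals against time and obtain confidence intervals, as for any regression.

Fourth, I will calculate the partition coefficient, K = qe/Cw, and the uptake constant, ku = K·k. These deserve their own columns, because k describes release and the approach to equilibrium, whereas ku also reflects affinity.

Finally, I will report the ratio of the two k values with its interval, and name a faster batch only if that interval excludes one.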